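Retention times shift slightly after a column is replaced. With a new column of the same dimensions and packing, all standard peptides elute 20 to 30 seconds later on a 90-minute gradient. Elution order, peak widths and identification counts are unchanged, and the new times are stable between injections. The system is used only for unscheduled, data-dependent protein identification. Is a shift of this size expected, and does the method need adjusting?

Yes, a shift of 20 to 30 seconds is expected, and the method needs no adjustment. It is only about 0.5% of the gradient, and nominally identical columns differ slightly in packing and internal volume. Stable times with unchanged elution order, peak widths and identification counts show that the new column is working properly.

Unscheduled data-dependent acquisition selects peptides whenever they elute, so the offset has no practical effect. Record the column change, use the new standard retention times as the QC baseline, and carry on running samples.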